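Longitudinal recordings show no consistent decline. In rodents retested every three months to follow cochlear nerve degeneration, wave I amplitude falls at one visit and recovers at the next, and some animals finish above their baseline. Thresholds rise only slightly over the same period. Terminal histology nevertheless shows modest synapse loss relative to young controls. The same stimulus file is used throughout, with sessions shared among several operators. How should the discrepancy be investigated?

The likeliest explanation is that variation between sessions exceeds the true decline. Wave I can shift by 20% or more on retesting, enough to hide modest synapse loss, and rebounds above baseline fit measurement variation much better than repair.

Electrode placement is the first suspect with several operators, followed by sound delivery, since an identical file does not guarantee an identical level at the eardrum. Next come temperature, anesthetic depth and inconsistent peak picking. Substantial middle ear disease is unlikely with such stable thresholds.

Begin by having one blinded person rescore wave I from peak to following trough, then plot amplitude and latency by date and operator. Amplitude changes with stable latencies suggest electrode position. A sideways shift of both the amplitude and latency curves against level suggests sound delivery, particularly if all animals tested that day move together. Broad peaks and longer interpeak intervals suggest cooling. A mixed model with age and operator as fixed effects, and animal and session as random effects, may recover the trend unless operator and age are confounded.

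Next, have each operator record the same six or so animals over two weeks, allowing recovery between anesthetics. Within sessions, repeat a run untouched, again after replacing the electrodes, and again after repositioning the speaker. This isolates each source of error. An individual change must exceed about 2.8 times the within-animal standard deviation across sessions to be convincing.

For future visits, use photographed electrode landmarks, impedances below 3 kΩ, calibration at the ear and a core temperature near 37 °C. Collect duplicate runs at 60 to 90 dB SPL, add DPOAEs to track outer hair cells, and keep one operator per animal where possible.

Finally, compare the last recordings with blinded counts at matching cochlear frequencies. Check each level separately, since in mice amplitude at 60 dB may track broad synapse loss better than at 80 dB. The histology compares different animals and cannot date the loss, and losing low spontaneous rate fibers may barely affect wave I. If retest error still exceeds the expected decline, report group trends and make histology the primary outcome.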